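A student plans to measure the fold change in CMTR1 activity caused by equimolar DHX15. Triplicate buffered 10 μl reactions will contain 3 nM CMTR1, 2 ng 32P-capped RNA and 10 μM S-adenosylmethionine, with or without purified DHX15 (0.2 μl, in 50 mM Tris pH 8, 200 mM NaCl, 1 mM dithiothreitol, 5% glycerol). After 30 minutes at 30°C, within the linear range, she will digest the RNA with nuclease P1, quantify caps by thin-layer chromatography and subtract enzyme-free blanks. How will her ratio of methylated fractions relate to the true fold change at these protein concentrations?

The two reactions differ by a little storage buffer as well as by DHX15, so it is worth working out how much. A fiftyfold dilution adds 4 mM NaCl, 1 mM Tris, 20 μM dithiothreitol and 0.1% glycerol. In a buffered reaction, those amounts might shift the rate by a few percent, far too little to mimic something like a twofold effect.

Extra protein could also protect dilute CMTR1 from sticking to the tube. However, 3 nM DHX15 is only about 0.3 μg/ml, hundreds of times below the usual concentration of a carrier protein, so substantial nonspecific stabilisation is unlikely.

The readout itself is well suited to the comparison. Taking methylated cap as a fraction of total cap cancels differences in recovery and spotting, the blanks remove background, and within the linear range that fraction is proportional to rate.

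Her ratio of blank-corrected fractions, with DHX15 over without, should therefore closely match the true fold change under these conditions. Adding 0.2 μl of storage buffer to the comparison tubes would be tidy, but is unlikely to alter the result. The value applies to 3 nM of each protein, where binding may be incomplete, so it need not equal the effect at saturation.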